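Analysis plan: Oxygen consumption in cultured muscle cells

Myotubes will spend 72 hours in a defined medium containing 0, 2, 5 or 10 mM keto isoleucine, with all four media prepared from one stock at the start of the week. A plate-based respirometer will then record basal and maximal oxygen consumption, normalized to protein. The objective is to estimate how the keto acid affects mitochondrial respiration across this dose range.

A regression on dose alone could mix two exposures. Keto isoleucine can deplete riboflavin before medium reaches cells, possibly by more than half at our top dose, and respiration depends on cofactors made from riboflavin. Thiamine is expected to stay level despite forming adducts. The evidence is sparse, comes from CHO medium and does not establish a biological effect, so we will check both the loss and its consequences.

We will quantify riboflavin in all four finished media by LC-MS with a labeled internal standard, at preparation, at dosing and after 72 hours in cell-free wells. We will also record pH, osmolality and keto acid concentration. Disappearance without cells will be classed as chemical loss and excluded from any uptake estimate.

If riboflavin agrees within assay variability throughout, the dose regression will proceed unchanged. Otherwise, each affected dose will also be run with riboflavin restored to the control level, verified by assay. We will then model oxygen consumption against dose, restoration and their interaction. Only effects that persist at matched riboflavin will be attributed to the keto acid itself.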